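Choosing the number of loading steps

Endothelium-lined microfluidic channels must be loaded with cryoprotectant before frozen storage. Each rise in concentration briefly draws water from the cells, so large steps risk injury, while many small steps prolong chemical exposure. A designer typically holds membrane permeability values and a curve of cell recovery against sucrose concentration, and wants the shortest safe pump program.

Pair the sucrose series with an NaCl series before calculating any steps, matching buffer, exposure time and measured osmolality. The program inherits its volume bound from these data, and sucrose alone may understate shrinkage tolerance, since it can be more injurious to endothelium than salt of equal nominal osmolality. Salt alone may be too permissive. Published findings conflict, so make the comparison in the channels themselves.

Take an osmolality M at which both recoveries remain high. Size each step to keep relative osmotically active volume above isotonic osmolality divided by M, then test the whole program.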